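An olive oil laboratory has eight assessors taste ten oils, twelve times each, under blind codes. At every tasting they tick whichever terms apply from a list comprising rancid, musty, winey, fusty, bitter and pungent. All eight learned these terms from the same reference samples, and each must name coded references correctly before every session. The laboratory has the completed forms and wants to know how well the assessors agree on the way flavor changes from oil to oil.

Before comparing checklists, ask whether a term means the same thing to everyone. When people choose labels by personal habit, they can record the same change under different words. Word-by-word correlations then understate agreement, and it is better to compute distances between samples within each person and correlate those.

These assessors, however, demonstrate at every session that they attach the same names to the same references. A given change should land in the same column for everyone, so the ordinary comparison is appropriate.

For each assessor, tabulate the proportion of tastings on which each oil received each term. Subtract each term's mean across the ten oils, which removes a general readiness to tick it. Arrange the sixty values in a fixed order, calculate Pearson's r for each of the 28 pairs of assessors, and report the mean. Obtain its confidence interval by jackknifing assessors, since the pairs share members.

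Read mismatches at face value. If one assessor calls an oil musty and the others call it rancid, the laboratory has a disagreement worth investigating.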